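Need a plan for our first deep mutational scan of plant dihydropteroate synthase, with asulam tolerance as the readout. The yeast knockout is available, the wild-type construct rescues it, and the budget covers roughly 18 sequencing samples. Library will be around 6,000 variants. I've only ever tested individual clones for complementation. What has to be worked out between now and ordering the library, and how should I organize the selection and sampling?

Pilot the pooled selection before ordering.

- Use low-copy expression and medium without folate or pABA, which competes with asulam. Confirm that wild type outcompetes an inactive mutant.
- Measure the wild-type growth IC50, which may far exceed the enzyme's. Asulam is a weak acid and may enter better at low pH, so compare pH 3 and 6 with matched no-drug controls, then buffer accordingly. If no soluble dose inhibits, hold the order, since growth won't show tolerance.
- Match the library to your read length, ideally using barcodes linked to variants by long reads (budget separately). Include synonymous and stop controls.
- Aim for 600,000 transformants per replicate, recovered with folinic acid and washed before selection.

Sequence three independent transformations at input and after five to eight generations in no drug, IC50 and IC90. That uses twelve samples, leaving one for the plasmid library, one for a wild-type error control and four for repeats. Keep six million cells per transfer.

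Score against the no-drug arm to separate tolerance from general fitness, and retest about 20 variants individually.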